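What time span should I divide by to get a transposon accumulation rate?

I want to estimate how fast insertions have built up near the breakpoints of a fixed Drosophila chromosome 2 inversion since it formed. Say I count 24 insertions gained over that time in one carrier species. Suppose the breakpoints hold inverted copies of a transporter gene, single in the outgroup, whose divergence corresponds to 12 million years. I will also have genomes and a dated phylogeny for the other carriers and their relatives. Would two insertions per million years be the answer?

Copies like yours appear either when staggered breaks duplicate a sequence during an inversion, or when an inversion breaks between two copies that were already there. If that earlier duplication followed the outgroup's split, the outgroup has one copy in both cases. In Drosophila, the copies can thus be older than the inversion, which would make your denominator too large and your rate too low. The evidence for this age gap amounts to one gene pair compared at synonymous sites. Get the denominator as follows.

1. Mark the carriers on your dated phylogeny. The inversion normally arose between their common ancestor and their split from the closest noncarrier. Expect a range a few million years wide, as reliable as those species dates. This is your default denominator.

2. Align the two breakpoint regions against each other and against an uninverted genome. BLASTN with an E-value of 1e-3 and word size 7 is a workable start. Treat each duplicated sequence separately, because old and new duplicates can occur at the same inversion.

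3. Date each pair as T = K/(2r), where K is divergence and r is 0.0111 substitutions per site per million years. Use noncoding sites for duplicated segments. For the transporters, use synonymous sites, after a gene family tree confirms that both are co-orthologs of the outgroup gene.

4. Accept a copy date as a working estimate only if it fits the range from step 1. Report a clearly older date as the duplication's age and keep it out of the rate. That choice holds even if the mismatch is really clock error.

5. Divide your insertion count by each end of the range.

For example, if the carriers share an ancestor at 4 million years and split from the closest noncarrier at 6 million, the transporter date does not fit. Divide 24 by 6 and by 4, and report four to six insertions per million years.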